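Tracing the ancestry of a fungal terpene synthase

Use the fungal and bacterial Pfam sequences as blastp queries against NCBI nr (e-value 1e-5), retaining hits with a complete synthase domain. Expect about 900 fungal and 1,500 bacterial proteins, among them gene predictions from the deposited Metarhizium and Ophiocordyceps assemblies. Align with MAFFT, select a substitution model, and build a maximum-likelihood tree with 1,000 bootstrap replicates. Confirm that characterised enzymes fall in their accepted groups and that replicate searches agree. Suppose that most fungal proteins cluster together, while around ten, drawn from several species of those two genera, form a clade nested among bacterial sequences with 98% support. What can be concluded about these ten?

These ten are best explained as descendants of a bacterial terpene synthase gene acquired by horizontal transfer, separately from the ancestry of the main fungal group. Their forming one clade suggests a single acquisition, plausibly in a common ancestor of Metarhizium and Ophiocordyceps, followed by retention in some lineages.

The evidence is their position. Ordinary fungal inheritance would place them with the other fungal proteins, whereas nesting among bacterial sequences points to a bacterial donor. The 98% support, agreement between searches and correct placement of characterised enzymes make that a credible reading. Inheritance from the common ancestor of bacteria and fungi would require a great many independent losses.

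Bacterial DNA misannotated in a fungal assembly would also fall among bacteria, and for a single sequence that would be a serious alternative. Here, however, assemblies of several species in two genera would all have to contain the same kind of contaminant, each contributing this particular gene. Stray contaminants should scatter across the bacterial tree, usually as near matches to known bacterial proteins. A clade of their own, drawn from related fungi, is what inheritance after transfer predicts, so contamination is an unlikely explanation.

The neighbouring bacterial sequences indicate the closest sampled relatives of the donor, although they need not identify it exactly. Record the ten as a fungal terpene synthase lineage of probable bacterial origin, whose products remain to be determined biochemically.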